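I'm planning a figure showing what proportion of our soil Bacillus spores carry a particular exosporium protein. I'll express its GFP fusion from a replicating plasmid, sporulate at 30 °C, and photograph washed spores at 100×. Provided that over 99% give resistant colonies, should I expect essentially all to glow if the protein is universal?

Your plates test inheritance, but your figure requires several subsequent events, and an early checkpoint overstates success whenever later ones can fail. Stored algae, for example, can retain a healthy fluorescence ratio with no measurable photosynthetic electron transport. Your resistant spores may similarly lack an assembled, fluorescent tag, and you could mistake them for a natural subpopulation.

So expect dark spores, possibly many. Plasmid-borne fusions produce them even at that retention, although the reason is unresolved. Put a single copy, with its native promoter, into the amylase locus. That generally gives weaker fluorescence but labels over 90%. Pick a few hundred spores in brightfield, score them against an untagged strain, and repeat with independent preparations before reporting a proportion.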